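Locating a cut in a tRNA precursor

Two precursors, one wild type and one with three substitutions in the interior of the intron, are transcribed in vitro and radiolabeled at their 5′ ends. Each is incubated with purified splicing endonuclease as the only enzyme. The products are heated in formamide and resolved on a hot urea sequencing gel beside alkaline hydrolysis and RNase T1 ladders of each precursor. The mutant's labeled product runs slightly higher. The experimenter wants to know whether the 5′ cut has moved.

Mobility is an unreliable guide to length when the band is an intron circle. A closed RNA can hold structure in urea, so internal substitutions may slow it even though its junction is unchanged. This reaction, however, contains no ligase and makes no circles. The labeled product is the short, linear 5′ exon fragment, which unfolds under these conditions and can be sized in the ordinary way.

Use the RNase T1 lane to identify the guanosine positions, then count along the alkaline ladder, one nucleotide per rung, to the product. Do this for each precursor against its own ladders. These are suitable standards because their fragments share the product's labeled end and sequence and also carry a terminal phosphate. Because the label marks the first nucleotide, fragment length gives the position of the cut directly.

Subtract the wild-type length from the mutant length. A product longer by n nucleotides means that the 5′ cut has moved n positions downstream, and it can be reported that way. There is no junction to sequence.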